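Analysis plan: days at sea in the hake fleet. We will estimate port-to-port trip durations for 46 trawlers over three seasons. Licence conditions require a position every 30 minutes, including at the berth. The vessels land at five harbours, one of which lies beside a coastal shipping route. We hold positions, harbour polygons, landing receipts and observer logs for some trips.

Recovering port calls hidden in reporting gaps comes first. Despite licence conditions, perhaps one trip in eight may lack an in-port endpoint. Polygons alone would merge or mistime these, and flags would leave them unresolved.

1. After removing positions implying over 14 knots, we will tabulate gaps near each harbour and compute spare time = gap − (d1 + d2)/v. Here d1 and d2 are distances to port either side of the gap, and v is transit speed. Inbound disappearance, outbound reappearance and time for a stop will trigger a split, with thresholds tuned per harbour on known trips.
2. Zones of 10 nautical miles will give provisional boundaries, shrunk wherever vessels fish or pass. Beside the shipping route, speed will help distinguish stops.
3. Receipts matched by vessel, date and area will corroborate calls, unless they imply impossible speeds.
4. Trips will be extended to the dock, using distance/speed for small zones and mean gap-free transit times, by harbour and direction, for large ones.
5. We will drop fragments of four records or fewer, inspect unusually long trips, and check against observer logs, allowing an hour's error.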